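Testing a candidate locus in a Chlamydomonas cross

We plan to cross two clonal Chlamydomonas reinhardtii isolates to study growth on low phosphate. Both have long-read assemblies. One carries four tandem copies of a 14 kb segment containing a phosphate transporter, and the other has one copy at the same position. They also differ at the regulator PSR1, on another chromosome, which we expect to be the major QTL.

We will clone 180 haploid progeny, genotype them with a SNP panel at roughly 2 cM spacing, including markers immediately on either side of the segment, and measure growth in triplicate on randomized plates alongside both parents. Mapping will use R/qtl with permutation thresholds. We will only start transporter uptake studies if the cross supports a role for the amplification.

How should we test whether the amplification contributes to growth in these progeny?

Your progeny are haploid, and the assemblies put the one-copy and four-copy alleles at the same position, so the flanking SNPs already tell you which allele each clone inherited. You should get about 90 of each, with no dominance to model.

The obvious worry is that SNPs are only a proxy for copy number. What would show that the proxy holds? The assemblies establish where the array sits, but say little about its stability. Recombination between repeats can remove or add copies while leaving both flanks intact, and it has opportunities during propagation as well as meiosis. Closer markers would not reveal it. If many clones with the amplified parent's haplotype have lost copies, the scan risks missing a real effect, and that is the result on which you would cancel further work.

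I would therefore run copy number qPCR on every clone, sampling the culture used for its growth measurement. Model plate-adjusted clone means using measured copies, PSR1 genotype and their interaction. This removes the major locus's variance and gives a dosage slope and confidence interval for each regulatory background. If counts vary among carriers of the amplified haplotype, repeat the test within that group to help separate dosage from linked variants.

Base the uptake decision on those slopes. Better growth with more copies in either PSR1 background is reason to proceed, even without a peak at the flanking markers.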